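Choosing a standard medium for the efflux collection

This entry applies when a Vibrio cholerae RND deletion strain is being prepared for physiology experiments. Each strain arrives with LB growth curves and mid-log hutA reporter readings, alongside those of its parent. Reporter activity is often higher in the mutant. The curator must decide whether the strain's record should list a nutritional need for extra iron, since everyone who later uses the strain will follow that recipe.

Establish why hutA is high before changing the recipe. Fur represses this gene, but the Cpx envelope stress response induces it, and efflux loss activates Cpx. An unnecessary supplement could hide that phenotype in every later experiment.

1. Measure irgA, tonB1 and vibF alongside hutA under identical conditions, and divide each mutant value by the parental value. Iron shortage should lift several operons together, while a lone rise points to another regulator.
2. Measure a cpxP reporter in both strains. This shows whether Cpx is active in your broth.
3. Repeat the panel with cpxR deleted from both parent and mutant. This step matters most, because it separates the regulators. A hutA difference that vanishes, with the other targets flat, is attributable to Cpx. Several increases that persist support Fur derepression.
4. Treat cultures, including the cpxR deletions, with about 130 µM dipyridyl for an hour, with and without equimolar iron. A flat panel is informative only if it can respond to limitation. The deletions are needed because chelation can itself activate Cpx.
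5. Compare growth in low-iron and iron-supplemented medium, with and without a vibF deletion. If stopping siderophore synthesis cures a defect, suspect toxicity from retained vibriobactin rather than failed iron acquisition.
6. Choose the medium. With a flat panel and CpxR dependence, keep plain LB and record no evidence of iron limitation there. Consider supplementation when several targets remain high without CpxR and iron improves growth, and give the parent the same medium. Never approve it merely because iron lowers hutA, since iron also shuts off Cpx, as removing siderophore synthesis does.
7. Record the background, medium and growth phase. The expression evidence behind this advice comes from one background in mid-log LB, so repeat the panel when conditions change. Unchanged reporters also cannot exclude local iron loss from respiratory proteins.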